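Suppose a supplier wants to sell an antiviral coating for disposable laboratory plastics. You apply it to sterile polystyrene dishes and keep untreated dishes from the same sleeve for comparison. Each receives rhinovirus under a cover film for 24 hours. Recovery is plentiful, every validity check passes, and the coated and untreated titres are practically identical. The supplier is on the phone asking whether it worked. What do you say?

A log reduction always tells you how much better one surface did than another. That matters when the reference surface attacks the virus itself, as some metals do during long wet contact. Two active surfaces can tie, and you then need inert plastic, incubated for the same time, to find out how much virus would otherwise have survived.

Now, what is our reference made of? It is plain polystyrene, the very thing you would bring in as that inert control, and plenty of virus survived on it. Another set of empty dishes would duplicate the set you have. Nor is there any substrate activity to escape by switching to a drying test.

So do the usual sum. Average the log₁₀ titres per square centimetre for the untreated dishes, subtract the average for the coated ones, and report the difference with its scatter. Natural decay affects both groups and cancels. You get about zero, and you can believe it. Tell the supplier that the coating showed no detectable activity against this rhinovirus under these conditions.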